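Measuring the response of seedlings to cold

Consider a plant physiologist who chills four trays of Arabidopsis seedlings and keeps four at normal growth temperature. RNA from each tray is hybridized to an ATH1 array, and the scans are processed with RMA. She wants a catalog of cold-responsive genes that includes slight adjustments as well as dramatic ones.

The customary next step is to test each gene immediately, which assumes that RMA has removed all intensity-dependent bias. When regulation runs mainly one way, enough may remain to produce the majority of the slight but significant differences.

The diagnostic is an M-versus-A plot, showing the difference between group log2 means against their average. Its lowess trend should lie along zero, as should each array's trend against the reference described below.

Curvature or tilt is treated with a globally rank-invariant set. The N noncontrol probe sets are ranked within arrays, and the (N − 5000)/4 with the largest rank variance across arrays are excluded. Four such cycles, each with new ranks, leave 5,000. The reference r is each probe set's mean with both outer quarters trimmed. For each array x, a lowess curve of x − r on (x + r)/2, with span 0.25, is fitted to this set alone, sparing real regulation. Its interpolated value is subtracted from every probe set before testing.

Success appears as flatter plots and smaller replicate variance. The method depends on many genes being unaffected by cold throughout the intensity range.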